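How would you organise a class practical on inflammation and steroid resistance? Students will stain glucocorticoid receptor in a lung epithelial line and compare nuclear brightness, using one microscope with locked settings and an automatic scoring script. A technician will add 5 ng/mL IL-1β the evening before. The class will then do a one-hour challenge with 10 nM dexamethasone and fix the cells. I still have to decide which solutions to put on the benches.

Best answer: Most people would fret about beginners judging brightness inconsistently, but your locked settings and script deal with that.

I'd think harder about splitting the work into advance preparation and a later test. That arrangement invites you to regard the prepared cells as a finished product. Yet a condition that takes a night to induce may have to be actively maintained, and can lapse during even a short test if the inducer is left behind.

If the benches hold only steroid medium, the students will discard the IL-1β with their first aspiration. Their inflamed cells should then look much like the controls, and they'll go home believing either that inflammation makes no difference or that they pipetted badly.

With this line, you get a reduction of about 30% in nuclear receptor when IL-1β is there overnight and also throughout the dexamethasone hour. Giving it in just one of those periods causes no detectable reduction. Tell the class that the explanation is still unknown.

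Set out two challenge tubes, one with 10 nM dexamethasone and one with that plus 5 ng/mL IL-1β. Give each group two pretreated wells and two untreated wells, and have them use each tube on one well of each kind, changing all four identically. Supply vehicle and cytokine-only wells as shared controls. Have them express each result as a percentage of steroid alone and combine the class data, expecting about 70% where cytokine was present throughout and about 100% in the other steroid-treated wells.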